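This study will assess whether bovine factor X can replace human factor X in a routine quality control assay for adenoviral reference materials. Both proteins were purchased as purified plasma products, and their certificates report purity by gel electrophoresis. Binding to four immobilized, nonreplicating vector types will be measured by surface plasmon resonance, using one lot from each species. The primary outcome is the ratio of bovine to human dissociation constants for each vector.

Both proteins come from plasma, so either may carry active factor Xa that gels miss. Because Xa disturbs only some adenovirus types, neither fixed lots nor ratios reliably cancel its effect. Each stock will therefore receive the covalent inhibitor GGACK (125 µM, 30 minutes on ice), followed by dialysis and a new concentration measurement. Only constants obtained with treated protein on fresh surfaces will enter the primary analysis. As the evidence is informal and the bias unquantified, a secondary analysis will compare inhibited with mock-treated protein on separate surfaces of every vector.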